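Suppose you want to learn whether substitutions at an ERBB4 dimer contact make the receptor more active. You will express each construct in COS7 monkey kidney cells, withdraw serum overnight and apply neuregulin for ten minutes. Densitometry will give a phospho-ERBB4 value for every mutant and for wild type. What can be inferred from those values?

The natural move is to divide mutant by wild type and read a quotient near one as no effect. However, each band reflects receptor amount multiplied by phosphorylation per receptor under that particular treatment. Equality after one treatment therefore need not hold after another. In COS7 cells, activating S303F has only a slight excess that becomes robust by four days without serum. A quotient near one thus means "undetermined". Deprive those mutants, wild type and S303F of serum for four days, blot phosphorylated and total ERBB4 with a loading control, and compare phospho/total ratios to cancel receptor amount.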